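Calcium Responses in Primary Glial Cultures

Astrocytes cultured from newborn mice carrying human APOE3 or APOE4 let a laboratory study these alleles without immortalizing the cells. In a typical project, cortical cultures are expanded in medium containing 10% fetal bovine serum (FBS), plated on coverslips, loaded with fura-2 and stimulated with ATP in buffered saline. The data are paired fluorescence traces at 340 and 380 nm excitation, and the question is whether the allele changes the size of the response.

Record both with and without serum before settling on a bath. In immortalized astrocytes, APOE4 peaks are two to three times APOE3 peaks when serum is present, but two to five minutes in saline brings APOE3 up to the same height. Hurrying does not avoid this, and waiting overnight does not undo it. Neither B27 nor lipoprotein-deficient serum preserves the difference. The evidence comes from a single pair of lines, so primary cultures need their own test.

1. Prepare at least three independent cultures per genotype and sex. Keep male and female cells separate, since the genotype effect may depend on sex.
2. Make phenol-red-free DMEM with 10% FBS from one lot, buffered to pH 7.4. Krebs-HEPES with 10% FBS is an alternative.
3. Wash dye-loaded cells two or three times in this solution, and leave them in it for 20-30 minutes to de-esterify.
4. Collect a baseline at 37°C, then deliver 100 µM ATP. Both the perfusate and the agonist solution must contain serum.
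5. Move sister coverslips to serum-free saline five minutes before stimulating them in that saline. Give a further set the same withdrawal, followed by five minutes back in complete serum.
6. Subtract background from each channel and form R = F340/F380. Report resting R, the peak rise above rest, and the fraction of that rise left 20 seconds later.
7. Test the genotype-by-medium interaction, accounting for sex and treating independent cultures as replicates. Repeat with another serum lot.

If withdrawal reversibly raises only the APOE3 peaks, use serum for the main comparison and report withdrawal as a separate treatment. If peaks match everywhere, verify the solutions and exclude dye saturation before accepting the result. Examine the rest of the trace too, since a lower resting ratio and slower decay in APOE4 cells can survive in saline. Remember that neither bath reproduces brain extracellular fluid.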